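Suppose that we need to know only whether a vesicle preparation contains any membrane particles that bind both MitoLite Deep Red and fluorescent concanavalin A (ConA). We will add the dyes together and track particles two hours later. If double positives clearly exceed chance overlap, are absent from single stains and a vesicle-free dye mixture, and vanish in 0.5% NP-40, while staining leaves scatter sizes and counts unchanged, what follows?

Two labels applied to one small particle may interfere, however different their targets. With this pair, simultaneous addition can hide nearly all MitoLite positives, perhaps through blocked access or quenching. That misleads whenever a conclusion depends on how many double positives there are, or on finding none.

Our question, however, concerns existence, and the supposed result is positive. Suppression may have concealed many particles, but it cannot have supplied MitoLite fluorescence to those we see. The controls account for spectral leakage, dye particles and clumping, and detergent sensitivity supports a membrane origin.

We can conclude that the preparation contains membrane particles that bind both dyes. Adding them together is adequate for that answer, and the staining would not need repeating.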